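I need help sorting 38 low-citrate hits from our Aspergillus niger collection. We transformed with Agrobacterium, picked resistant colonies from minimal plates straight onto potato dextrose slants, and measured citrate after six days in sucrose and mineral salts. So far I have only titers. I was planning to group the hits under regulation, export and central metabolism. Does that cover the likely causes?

Most people would start with those groups, assuming that minimal plates removed auxotrophs. Yet such mutants can survive there, perhaps fed by bacteria or untransformed hyphae, and your screen concentrates them because starved cultures make little citrate. Add a nutritional category and test it. Spot equal numbers of washed spores from bacteria-free, single-spore isolates separately on rich, minimal and screening media, including the parent. For strains thriving only on rich medium, add amino acids, vitamins and nucleobases, pooled and then singly. If a supplement restores both biomass and citrate, classify that hit as nutritional.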